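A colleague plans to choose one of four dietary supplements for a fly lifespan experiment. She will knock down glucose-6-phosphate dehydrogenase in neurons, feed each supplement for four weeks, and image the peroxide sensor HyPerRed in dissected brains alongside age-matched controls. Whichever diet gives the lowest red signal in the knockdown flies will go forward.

Her ranking could reward a failed sensor. Anecdotally, HyPerRed goes dark in older neurons with this kind of knockdown while controls fade less, which could pass for protection. She should first image a few four-week brains from every genotype and diet beside sensorless brains, using identical settings, then apply an oxidant and reverse it. She should also reserve flies for a late damage stain, such as 4-hydroxynonenal. If all groups exceed background and respond, she can rank the diets. Otherwise, she should report the failed groups as unmeasurable and rank at an earlier age.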